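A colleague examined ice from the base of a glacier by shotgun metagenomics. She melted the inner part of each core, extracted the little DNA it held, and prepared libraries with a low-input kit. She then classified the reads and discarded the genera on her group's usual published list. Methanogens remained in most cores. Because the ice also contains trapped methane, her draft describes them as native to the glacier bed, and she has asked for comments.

A shotgun library is made from all the DNA in the tube, whether it came from the ice, the corer or the laboratory. When the ice supplies very little, the other sources matter. Extraction blanks can contain archaea, methanogens included, which contaminant lists miss because they were compiled mainly from bacterial surveys. Her methanogens would therefore have survived the filter whatever their origin, and the trapped methane does not identify the source of the DNA.

The essential revision is to sequence controls that could reveal them. She needs field blanks, any drilling fluid, extraction blanks and no-template libraries, even those with no measurable yield. All must undergo the same library preparation and be searched against a database that includes archaea. A bacteria-specific PCR on the blanks would not do.

She should then return to the unfiltered reads, since discarding a fraction f inflates every remaining share by 1/(1 − f). She should map samples and controls to the same methanogen sequences and compare counts, prevalence and, where coverage allows, single-nucleotide differences. Matches in laboratory blanks suggest laboratory contamination, while matches confined to field controls suggest entry during coring.

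Before deleting a match, she should check whether a neighboring or co-sequenced library is rich in it, because aerosols and barcode errors can move real sequences into blanks. The discarded genera also deserve inspection, as 16S reads below roughly 97% identity to references may be misclassified residents.

Next, she should run SourceTracker with the controls as sources, remembering that its unknown fraction can include unsampled contaminants, and seek the methanogens in independent extractions.

Methanogens that recur in cores and are absent from controls can be called probable residents. Those comparably represented in controls are possible contaminants. If she kept no controls, leftover reagents from the same lots offer a partial check, and the draft should call the origin unresolved. The detection may still be real.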